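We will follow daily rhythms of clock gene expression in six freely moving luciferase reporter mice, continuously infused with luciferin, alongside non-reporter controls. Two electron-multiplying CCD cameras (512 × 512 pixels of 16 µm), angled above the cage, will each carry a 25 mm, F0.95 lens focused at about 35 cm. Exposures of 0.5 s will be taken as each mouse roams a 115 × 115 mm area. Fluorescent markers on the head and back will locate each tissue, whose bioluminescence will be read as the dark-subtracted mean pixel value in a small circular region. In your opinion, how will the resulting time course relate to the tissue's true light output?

A camera's mean pixel value follows the brightness of a surface multiplied by the lens's transmission at that point in the image. Very fast lenses used wide open lose appreciable light off axis, because the barrel clips oblique rays. Dark subtraction does not correct this loss.

Does the mouse reach the affected part of the image? The sensor is 8.2 mm wide, giving a field of roughly 110 mm at 35 cm, so the arena fills the frame. The corners lie about 13 degrees off axis. Ordinary geometric falloff there is only about 10%, but vignetting at F0.95 could plausibly raise the loss to roughly 30–50%, depending on the lens.

Random wandering would largely average this out. However, mice tend to sleep for hours in a corner and roam at night, so the error itself can have a daily rhythm. Both cameras may see that corner near their image edges, and non-reporter controls provide no signal with which to measure the loss.

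The time course will therefore be true output multiplied by a position-dependent factor. A strong, several-fold rhythm should remain visible, but its amplitude and peak time may be distorted, and a weak rhythm could be created or hidden. Map each camera's response with a stable light source across the arena at mouse height, using the working aperture and focus. Then use the marker coordinates to correct each frame before averaging.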